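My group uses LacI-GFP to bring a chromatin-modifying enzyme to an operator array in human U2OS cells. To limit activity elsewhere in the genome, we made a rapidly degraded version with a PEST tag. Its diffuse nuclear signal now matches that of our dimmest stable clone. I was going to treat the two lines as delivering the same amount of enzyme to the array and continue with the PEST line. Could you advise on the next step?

Measure the array signal before treating those lines as equivalent. Using identical settings, integrate background-subtracted spots in cells with equal diffuse fluorescence and take the ratio. LacI dissociates slowly, so degradation of bound fusion can become its main route off the DNA: Kd,app = (koff + kdeg)/kon. Unless the array is saturated, the PEST line may deliver far less enzyme. Losses can exceed tenfold in yeast, but that magnitude may not transfer to your cells or tag. To limit stray activity while keeping recruitment, express the stable fusion from a weak promoter.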